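A hasty reader, seeing leukaemia cells die under the inactive control PIR3.5, would dismiss killing by the related inhibitor IPA-3 as off-target. In some lines, however, the control is the more lethal compound, for unknown reasons, and cannot represent the inhibitor's background.

Likewise, light alone can erase control mice's preference for an unfamiliar maze arm, possibly by distracting them. Optogenetically stimulated mice then look no worse, whatever has happened to their memory. In both cases, the comparator's own effect conceals the one under test.

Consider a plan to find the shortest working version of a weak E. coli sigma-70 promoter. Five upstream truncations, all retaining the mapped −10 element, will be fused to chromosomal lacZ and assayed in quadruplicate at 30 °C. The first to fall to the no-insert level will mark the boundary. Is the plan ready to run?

The comparator here also has activity of its own. A no-insert reporter can yield about 5 Miller units against an inserted fragment's background of about 2, possibly because insertion disrupts a cryptic junction promoter. A functioning truncation could therefore score as dead, making the required region seem too long. Replication cannot remove this bias.

The plan needs matched baselines. For every truncation within a few-fold of the no-insert value, build a twin with the −11 adenine changed to thymine, since background may vary between fragments. Assay each pair together, and score activity wherever mutation reproducibly lowers expression. Any such truncation lacking its twin remains unresolved.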